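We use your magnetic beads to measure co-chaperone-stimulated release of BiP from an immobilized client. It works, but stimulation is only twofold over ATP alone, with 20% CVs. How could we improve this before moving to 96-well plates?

The best first move is to shorten the reaction, because ATP alone releases BiP and a late endpoint lets that control catch up. I'd work in this order:

1. Sample both conditions at 0.5, 1, 2, 5 and 15 minutes at 20 to 25°C, going colder if release is too fast to time reproducibly.
2. Titrate the co-chaperone from about 0.1 to 5 µM. If it's an exchange factor, load and wash with ADP and magnesium, since nucleotide-free BiP needs no help binding ATP. Try a few millimolar phosphate to slow basal ADP release.
3. Load one batch of beads, keep it suspended while dispensing, and include 0.01 to 0.05% Tween-20 to reduce sticking. Keep wash and magnet times identical.
4. Measure released BiP as a fraction of released plus bound, preferably by fluorescence. Include no-ATP and no-client controls to reveal leakage and nonspecific binding.

To locate the scatter, compare six separate reactions with six readings of one pooled supernatant. If only the reactions vary, work on bead handling and timing. If both do, fix detection first.

Before scaling up, run one plate of alternating controls, aiming for CVs below 10% and a Z′ above 0.5. A twofold window needs CVs near 5% to reach that. If it stays narrow, try anisotropy with a labeled client peptide, which avoids separation altogether.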